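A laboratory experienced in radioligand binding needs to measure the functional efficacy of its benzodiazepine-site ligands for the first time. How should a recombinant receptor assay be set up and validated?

I'd use two-electrode voltage clamp in Xenopus oocytes, measuring modulation of a small GABA response. It is forgiving for newcomers and resolves both weak partial agonism and inverse agonism.

1. Start with α1β2γ2. Inject a few nanograms of cRNA per oocyte at about 1:1:5, since excess γ2 limits benzodiazepine-insensitive αβ receptors. Record after two to four days at −60 mV in continuously flowing ND96.

2. Establish the GABA concentration-response curve, expecting an EC50 in the tens of micromolar. Choose one test level, such as EC10, and set it in each oocyte, because apparent efficacy falls as GABA rises.

3. Confirm γ2 incorporation in each batch. Diazepam at 1 µM should roughly double or triple the response, and 10 µM zinc should inhibit little.

4. Obtain control responses agreeing within 10%, preapply compound for 30 to 60 seconds, then coapply with GABA. Wash for three to five minutes, or until recovery. Keep DMSO constant at 0.1% or less, and use PTFE tubing to limit carryover.

5. Validate with diazepam as a full positive modulator, bretazenil as a partial one, flumazenil as near neutral and DMCM as an inverse agonist. Keep DMCM at or below 1 µM, since higher concentrations potentiate through another site.

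6. Test your ligands from about 0.1 to 100 times Ki, extending if there is no plateau, in at least five oocytes from two batches. Report EC50 and maximal modulation, both as percentage change and relative to diazepam. Functional potency is often somewhat weaker than binding affinity.

7. Confirm the site by flumazenil block and loss of effect without γ2. Repeat flat or inhibitory curves with 3 µM flumazenil, against time-matched GABA plus flumazenil controls. Unchanged inhibition points to another site. Newly appearing inhibition suggests that potentiation was cancelling inhibition elsewhere, a possibility especially with a 4′ halogen on the pendant phenyl. That is an inference, so check for inhibition without γ2. If both curves are flat, challenge with diazepam, since a neutral binder should block its effect. Used alone, that test can mistake inhibition elsewhere for antagonism.

Whole-cell patching of HEK293 cells is better for kinetics or for matching your binding cell line. Automated patch clamp or a fluorescence assay suits hundreds of compounds, although fluorescence resolves low efficacy poorly. For only a handful, collaborate with an electrophysiology laboratory, and use a GABA shift in your existing binding assay for a rough ranking meanwhile.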